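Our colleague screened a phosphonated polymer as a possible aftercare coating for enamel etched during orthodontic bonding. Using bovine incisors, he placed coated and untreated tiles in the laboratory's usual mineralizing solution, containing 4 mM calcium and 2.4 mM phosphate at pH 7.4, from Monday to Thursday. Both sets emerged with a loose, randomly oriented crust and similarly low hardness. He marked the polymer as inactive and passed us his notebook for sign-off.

The verdict is premature. A crust on the untreated tiles shows that this concentrated solution deposits mineral without help, probably through spontaneous precipitation that could overwhelm a working template.

He should repeat the screen in artificial saliva, refreshed each day, and section tiles on days three and six. Once untreated tiles stay largely free of deposits, he can judge the polymer by hardness and by whether aligned crystals join the enamel. Success is uncertain because the evidence concerns one peptide family, but rejection should wait for that slower test.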